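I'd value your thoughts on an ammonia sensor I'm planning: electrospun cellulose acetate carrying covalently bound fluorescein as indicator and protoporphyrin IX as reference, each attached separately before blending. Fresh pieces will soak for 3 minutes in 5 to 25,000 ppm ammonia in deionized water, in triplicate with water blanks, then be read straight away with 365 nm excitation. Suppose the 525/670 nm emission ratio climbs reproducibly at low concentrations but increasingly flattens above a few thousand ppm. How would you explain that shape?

Fluorescein responds to ammonia as a base: losing protons converts its weakly emitting neutral forms into the bright anionic ones, raising the 525 nm signal. The fibres hold a fixed amount of dye, in environments that make it harder to ionise than in water and spread out the transition. As more is converted, less remains to respond. Ammonia is also a weak base, so each tenfold increase adds only about half a pH unit. I estimate roughly pH 9.8 at 5 ppm, 11.2 at 2,500 ppm and 11.7 at 25,000 ppm.

Since this is a ratio, I should consider whether the reference is moving. Quenching at 670 nm would push the ratio upward, so to create a plateau the porphyrin would have to brighten enough to offset a still-rising green signal. I see little reason for that. Its ring stays in the neutral free-base form across this range, it has no metal for ammonia to bind, and any free propionic acid groups are electronically separate from the chromophore. Tethering limits changes in aggregation, and three minutes allows little chemical damage.

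So I'd read the shape as ordinary saturation of the fluorescein response, with most accessible dye deprotonated and further ammonia barely shifting the pH. Fit a saturating calibration curve, quantify on the rising portion, and dilute samples that read above a few thousand ppm.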